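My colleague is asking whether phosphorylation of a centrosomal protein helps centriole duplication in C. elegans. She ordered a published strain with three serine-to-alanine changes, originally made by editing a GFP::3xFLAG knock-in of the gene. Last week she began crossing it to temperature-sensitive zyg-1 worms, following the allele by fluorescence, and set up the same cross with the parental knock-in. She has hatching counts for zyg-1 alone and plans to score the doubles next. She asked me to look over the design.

The most important change is to remake the three substitutions in an untagged gene before going further. Her allele differs from wild type in two ways, and a tag can change even the direction of a genetic interaction. She could see fewer embryos hatch and conclude that phosphorylation assists duplication, when the substitutions alone would have improved hatching.

The parental knock-in seems to cover this, but it reveals only what the tag does to an otherwise normal protein. The fusion might matter only once the serines are gone.

I recommend that she edit her laboratory wild type at the native locus, using a repair template that carries the substitutions without any tag or marker. She should sequence the whole gene, since repair can incorporate just part of a template, and confirm that it ends at its natural stop codon. After outcrossing, she should check whether the new lines retain the published cellular defect.

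She can then cross independent lines to zyg-1 at the permissive temperature, genotyping by PCR or sequencing now that there is no fluorescence to follow. Single-mutant siblings should be kept, and the zyg-1 siblings retested for temperature sensitivity in case a background modifier has come along. Hatching should be scored side by side at temperatures where most zyg-1 embryos survive and where most die, which leaves room for change in either direction. A known enhancer would show that the assay can detect worsening. Any claim about duplication itself also needs microscopy, and even clean suppression could reflect some effect of the alanines other than lost phosphorylation.

Her present crosses remain useful. The precedent for reversal is a single yeast allele, supported partly by unpublished observations, and her tag may be harmless. Scoring her two tagged genotypes beside the two untagged ones, all with zyg-1, will tell her.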